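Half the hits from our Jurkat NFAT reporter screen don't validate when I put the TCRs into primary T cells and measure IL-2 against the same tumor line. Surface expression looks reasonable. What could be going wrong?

Most likely, IL-2 is a much higher bar than your screen was. An NFAT reporter can respond to modest TCR signaling, whereas IL-2 needs stronger signaling plus costimulation, which most solid tumor lines lack. Expanded CD8s also make little of it. Measure CD137, IFNγ and killing instead, after resting the cells for 24 to 48 hours without beads or IL-2.

Next is mispairing or competition with the endogenous TCR, since constant region staining can look fine despite little correctly paired receptor. Check multimer binding if you know the antigen, and use murine constant regions with an extra disulfide, or knock out TRAC and TRBC. Also check that your primary cells carry the coreceptor the TCR needs.

Finally, some hits may be tonic signalers or screening noise. Retest them individually in Jurkats with no targets and with HLA-knockout or antibody-blocked tumor.

To separate these, run a few failures beside two validated TCRs overnight at 1:1, with and without 1 to 2 µg/mL anti-CD28, gating on transduced cells. CD137 without IL-2, or rescue by anti-CD28, points to the readout. If the peptide is known, add a titration from 1 µM to 1 pM, where a shifted curve suggests low avidity or poor pairing.

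I'd drop any that still fail to kill after endogenous TCR knockout, as they're probably too weak for this tumor's antigen density.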